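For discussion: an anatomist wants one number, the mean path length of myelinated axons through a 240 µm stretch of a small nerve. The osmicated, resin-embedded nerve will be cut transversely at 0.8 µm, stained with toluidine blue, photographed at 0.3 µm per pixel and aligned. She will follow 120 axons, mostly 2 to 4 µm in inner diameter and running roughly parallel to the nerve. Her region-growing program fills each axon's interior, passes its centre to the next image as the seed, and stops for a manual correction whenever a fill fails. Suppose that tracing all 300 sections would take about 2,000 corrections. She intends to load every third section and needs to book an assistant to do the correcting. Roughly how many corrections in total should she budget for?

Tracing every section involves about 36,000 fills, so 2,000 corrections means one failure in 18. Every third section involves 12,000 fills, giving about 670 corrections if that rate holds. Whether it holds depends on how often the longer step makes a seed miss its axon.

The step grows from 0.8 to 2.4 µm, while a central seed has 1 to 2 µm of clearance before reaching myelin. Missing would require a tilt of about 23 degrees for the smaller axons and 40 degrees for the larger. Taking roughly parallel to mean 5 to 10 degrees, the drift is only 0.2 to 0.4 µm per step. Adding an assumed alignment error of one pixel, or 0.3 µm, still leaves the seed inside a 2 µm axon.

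Yet the same picture predicts essentially no failures at 0.8 µm, where one fill in 18 actually fails. Whatever causes those stops is missing from the calculation. If they come from faults in single images, such as debris or faint myelin, skipping will avoid many of them. If they come from irregular changes between images, skipping could multiply them. A count at one spacing cannot distinguish these cases, so the apparent clearance is no basis for promising a saving.

Which way it goes had to be learned by running such programs on real nerves. For axons this small, failures per step climb faster than the number of steps falls, and using every third section produces nearly half as many corrections again as using them all. The size of that penalty is only a rough guide for another specimen or tracker.

For her intended sampling, she should therefore budget about 3,000 corrections. Tracing all 300 sections, at about 2,000, is the better plan even though she wants only path lengths. A trial on the first 30 sections, run once complete and once with skipping, would show the penalty in her own material, provided that it includes the thinnest axons in their true proportion.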